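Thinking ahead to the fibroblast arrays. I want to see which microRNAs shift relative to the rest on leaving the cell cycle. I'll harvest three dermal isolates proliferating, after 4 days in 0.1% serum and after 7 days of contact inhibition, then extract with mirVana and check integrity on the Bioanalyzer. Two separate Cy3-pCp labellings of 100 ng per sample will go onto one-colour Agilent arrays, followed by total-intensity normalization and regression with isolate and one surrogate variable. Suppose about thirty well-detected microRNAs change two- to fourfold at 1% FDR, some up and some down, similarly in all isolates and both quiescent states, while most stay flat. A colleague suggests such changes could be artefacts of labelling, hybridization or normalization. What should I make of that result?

Each proposed artefact can be judged by whether it could produce reproducible changes in both directions against a flat majority.

Labelling and hybridization are certainly sequence dependent. Ligation of Cy3-pCp varies with a microRNA's end and structure, and probes differ in affinity, so signals from different microRNAs are not directly comparable. Here, however, each microRNA is compared with itself across conditions, using the same dye and probe, and a constant efficiency cancels in the ratio. An artefact would require that efficiency to change two- to fourfold with growth state, for selected sequences, across three isolates and separate labellings. With intact RNA, equal inputs and a common extraction, that is unlikely. Cross-hybridization could blur which member of a closely related family changed, but would generally still reflect a real change in that family.

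Total-intensity normalization can mislead when a few abundant microRNAs change enough to move the total, or when microRNA content shifts globally. Yet it applies one factor to each array, moving all well-detected microRNAs together. A twofold scaling error would displace the majority, and could not send thirty in opposing directions while leaving the rest flat. A uniform global change would be invisible, but the stated aim concerns shifts relative to the rest. Likewise, a single surrogate variable is more likely to absorb some real signal than to manufacture this pattern.

The result should be taken as good evidence that about thirty microRNAs change in relative abundance as these fibroblasts become quiescent. Agreement between serum withdrawal and contact inhibition supports a shared quiescence response, as opposed to an effect peculiar to low serum or crowding. The colleague's artefacts are not a plausible explanation for the overall pattern. The changes should be reported as relative abundances, with close family members grouped where the probes cannot distinguish them, and without claims about copies per cell or causal roles.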